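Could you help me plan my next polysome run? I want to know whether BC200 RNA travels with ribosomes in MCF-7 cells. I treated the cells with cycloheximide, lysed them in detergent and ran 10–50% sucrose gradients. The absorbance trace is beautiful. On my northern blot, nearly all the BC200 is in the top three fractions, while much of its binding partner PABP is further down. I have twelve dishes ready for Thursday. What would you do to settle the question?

The standard choice is another native gradient, perhaps with light fixation. Either can let a labile RNA fall off perfectly intact ribosomes, and separation from its partner makes that worth checking. You may need about 2% formaldehyde, far above usual polysome doses.

Split your dishes among 0, 0.5, 1, 2 and 3% methanol-free formaldehyde in serum-free medium, keeping cycloheximide present. Rock for 10 minutes at room temperature, add glycine to 100 mM and wash in cold PBS. Fixed cells resist detergent, so also sonicate on ice, five times for 10 seconds at roughly 30% output. Fixed polysomes survive this. Clear, filter and run your gradients, then digest fractions with proteinase K, for an hour each at 42°C and 55°C, before extracting RNA.

For each dose, divide BC200 at 40S and heavier by total BC200. Take the dose where that share plateaus, or the highest that lyses efficiently, even though the peaks broaden. These conditions have a narrow evidence base, so let your titration decide. Check that eIF3 stays concentrated at 40S, and confirm any association by an unfixed pulldown.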